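A fly brain's learning centres can glow under the genetic driver sNPF-GAL4 while clock neurons containing the same sNPF peptide stay dark. The driver possibly lacks some of the gene's regulatory instructions, and so reaches only some intended cells.

In the mouse ear, the standard Myo7a promoter drives inner hair cells strongly but misses basal outer ones, although both contain MYO7A protein. The latter probably use another start site. With either tool, success in one place conceals untouched cells in another.

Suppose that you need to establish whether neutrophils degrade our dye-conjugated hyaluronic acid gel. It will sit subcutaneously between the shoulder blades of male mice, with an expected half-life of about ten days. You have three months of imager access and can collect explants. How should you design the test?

An antibody would offer similar false reassurance, with blood as the conspicuous success and implant neutrophils as the missed cells. Those few probably release enough oxidant to maintain breakdown, so improving coverage may not suffice. Depletion hardly delays these gels, although loss of the oxidative burst nearly arrests them. Never credit other cells on depletion alone.

1. Compare gp91phox-deficient males with background-matched males, normalising fluorescence to an early baseline.
2. Irradiate another group and transplant stem cells. Count implant neutrophils during the plateau and as degradation begins, around day 20.
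3. Include oxidised alginate, which should hydrolyse regardless of irradiation.
4. If the mutation blocks degradation and breakdown resumes with returning neutrophils, report support for their role, with macrophages not excluded.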